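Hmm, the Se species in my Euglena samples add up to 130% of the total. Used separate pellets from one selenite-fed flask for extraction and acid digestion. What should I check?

Check first that the two pellets held the same biomass. Euglena swims and settles, loose pellets lose cells during decanting, and wet weights vary with trapped medium.

The quickest test is to acid-digest some leftover extract and its residue. If the species fit within the extract total, but extract plus residue exceeds your original total, suspect the pellets or the original digestion. If the species exceed the extract total, suspect calibration.

- The pellets may differ in biomass or leftover medium, especially if selenite dominates. Next time, wash one pooled harvest, freeze-dry and homogenize it, then weigh out both portions.
- The species may read high because carbon from methanol or the extract enhances the Se signal. Use standard additions, and check your species stocks against the standard used for totals, all expressed as Se. Selenomethionine is only 40% Se by mass.
- The total may read low through volatilization or signal suppression. Digest in closed vessels with nitric acid and peroxide, never take it to dryness, and match the acid in your standards. A reference material such as SELM-1 will check recovery.

Compare Se-78 and Se-82 in your existing data too, since disagreement flags an interference. If material is scarce, use one pellet and take extract plus residue as the total. A balance within about 90 to 110% is reasonable.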